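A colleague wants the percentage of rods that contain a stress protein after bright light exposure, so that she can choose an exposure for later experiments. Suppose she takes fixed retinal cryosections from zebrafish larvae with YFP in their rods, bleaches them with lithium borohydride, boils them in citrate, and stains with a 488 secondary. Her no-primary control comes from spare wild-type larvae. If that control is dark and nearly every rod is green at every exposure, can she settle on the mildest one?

She cannot choose an exposure from these counts, because she may be counting YFP. In fixed zebrafish retinal sections, this reporter can withstand borohydride and the citrate boiling that quenches GFP. It shares a channel with her dye, so almost every rod could score positive even if none contained the stress protein. The dark control offers no reassurance, since wild-type tissue had no YFP to begin with.

Laboratories do not all see the same survival, so her first job is to examine her own material.

1. She should image unstained transgenic sections, give them exactly the same bleach and boil, and image them again at the settings used for counting. A non-transgenic sibling, treated alongside, defines background. A different line, age, fixation or heating step calls for a new check.
2. If the rods remain brighter than that background, she should leave green to YFP in every round and detect the stress protein in far-red on fresh sections. Staining non-transgenic larvae is an alternative. For retrieval, 20 minutes at about 100°C in 10 mM sodium citrate, pH 6, is workable.
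3. She should make her no-primary control from the reporter line and use it to set the threshold for a positive cell.
4. For each larva, she should divide the number of rods above that threshold by the number of rods examined and multiply by 100. Remaining YFP helps here, because it identifies the cells to count.

If the treated reporter proves indistinguishable from the sibling's background, and the new no-primary control is clean, her green counts can be used. If it stays visible, the existing images cannot reveal how much of each rod's signal came from antibody. In that case she should set those percentages aside and choose the light exposure from the far-red counts.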